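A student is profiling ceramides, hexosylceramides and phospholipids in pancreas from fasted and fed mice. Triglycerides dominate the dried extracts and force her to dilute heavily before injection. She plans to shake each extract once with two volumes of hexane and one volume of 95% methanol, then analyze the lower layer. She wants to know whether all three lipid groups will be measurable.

Which targets are at risk?

Ceramides are, because water drives them into hexane. At 5% water, expect under half the signal that anhydrous methanol gives. Phospholipids and hexosylceramides stay in the methanol.

Would measuring only shorter ceramides help?

Probably not, since the loss affects the whole class without an evident chain-length trend.

What should she change?

She should keep the 2:1 ratio but use accurately measured 2% water. This removes most triglycerides and cholesteryl esters while costing about a quarter of the ceramide signal. Anhydrous methanol lets noticeable fat through.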